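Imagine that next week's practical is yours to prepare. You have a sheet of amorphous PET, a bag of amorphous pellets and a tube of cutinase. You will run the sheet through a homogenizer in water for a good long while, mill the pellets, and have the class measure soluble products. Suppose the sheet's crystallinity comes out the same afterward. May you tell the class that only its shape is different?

As that homogenizer runs, mobile amorphous polymer becomes rigid amorphous polymer. Neither is crystalline, so crystallinity hardly notices. You need first-heating differential scanning calorimetry, calibrated for heat capacity, on both sheet and fragments. Look at the glass-transition step, which comes only from mobile material. Divide its height by 0.405 joules per gram per kelvin to get the mobile fraction. Subtract that and the crystalline fraction from one, and you have the rigid fraction. Freeze your pellets in liquid nitrogen before milling, check them likewise, and show the class all three numbers.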